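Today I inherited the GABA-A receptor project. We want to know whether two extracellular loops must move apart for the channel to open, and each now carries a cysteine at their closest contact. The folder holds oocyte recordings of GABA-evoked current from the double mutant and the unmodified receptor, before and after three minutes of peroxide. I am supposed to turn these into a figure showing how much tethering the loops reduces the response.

What else could lower that current? Either new thiol might be oxidized by itself, perhaps to sulfinic or sulfonic acid, and impair the receptor with no tether present. The unmodified receptor cannot reveal that, so using it as my denominator could credit the tether with too much.

I therefore need both single mutants. All four constructs will get 0.045% peroxide for three minutes, a minute of wash, and two minutes of 10 mM DTT. If a single loses more than wild type and stays down, I have a side reaction.

With R as the fraction of receptor current remaining, my corrected inhibition is 1 − R_double × R_wildtype / (R_single1 × R_single2). That assumes independent effects and is only approximate, since tethering and side oxidation compete for the same thiols.

Better still would be avoiding the damage. On fresh oocytes I'll try 1 µM copper sulfate for about 40 seconds, looking for inhibition of only the double mutant that outlasts washing and lifts with DTT. That recipe rests on one pair in another channel, and copper can inhibit GABA-A receptors, so wild type goes first. The figure will use whichever reagent leaves my controls steadiest.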